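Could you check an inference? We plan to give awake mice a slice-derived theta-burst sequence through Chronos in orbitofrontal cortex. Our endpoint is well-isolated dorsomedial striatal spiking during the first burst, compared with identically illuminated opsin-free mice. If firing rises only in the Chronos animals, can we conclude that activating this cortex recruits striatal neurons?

You are moving a protocol between preparations, which matters when a conclusion relies on its lasting effect moving too. Labs report mixed results on that. In this pathway, theta-burst and 5 Hz can leave later responses near control levels, while minutes of 60 Hz depress them, so any plasticity claim needs checking in your own animals.

Your endpoint, however, falls within the first burst. Whether the full sequence later leaves potentiation, depression or nothing cannot change spikes already counted. So yes, that result would show that cortical activation recruits striatal neurons, directly or indirectly. Run the sequence as planned, and compare the firing increase between groups, animal by animal.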